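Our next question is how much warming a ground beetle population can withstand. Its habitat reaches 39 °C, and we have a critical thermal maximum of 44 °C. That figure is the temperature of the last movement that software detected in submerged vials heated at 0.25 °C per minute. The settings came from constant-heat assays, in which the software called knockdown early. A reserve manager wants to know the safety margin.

It is tempting to promise at least five degrees, but the margin is more likely smaller. With a borrowed noise threshold, false detections after coma probably outweigh missed twitches on a ramp. A bubble eight minutes late would add 0.25 × 8, or two degrees, leaving a true margin of three. That direction has only limited support, so measure it. Recalibrate with dead beetles through the whole ramp, and compare automated endpoints with ramp videos scored by eye. Only then subtract the habitat temperature and advise the manager.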